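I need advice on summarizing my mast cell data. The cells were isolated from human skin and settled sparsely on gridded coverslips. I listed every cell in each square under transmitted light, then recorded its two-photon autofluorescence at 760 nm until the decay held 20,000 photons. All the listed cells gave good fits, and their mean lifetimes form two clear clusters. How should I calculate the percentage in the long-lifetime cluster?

The usual calculation divides long-lifetime cells by all measured cells, and it misleads when faint cells never enter the total. That can happen in living dermis, where long-lifetime mast cells are nearly three times dimmer and may fall below a fluorescence threshold. You, however, found your cells by transmitted light, collected equal photon totals and fitted every one. Brightness had no influence on inclusion. Go ahead with 100 × long-lifetime cells / all listed cells for each preparation, and report the variation between independent preparations.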